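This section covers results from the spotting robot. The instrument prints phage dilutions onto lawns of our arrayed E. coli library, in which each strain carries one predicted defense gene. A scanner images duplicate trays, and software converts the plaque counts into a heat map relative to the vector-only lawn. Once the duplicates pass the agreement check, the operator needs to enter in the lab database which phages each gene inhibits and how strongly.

Complete a liquid replication measurement for every gene and phage pair before entering a verdict, especially where the map shows no effect. The software counts infections that succeed in founding a plaque. A gene can substantially reduce progeny per infection without changing that number, and duplicate trays will then agree on an underestimate.

1. Prepare library strains and vector controls in aerated deep-well blocks, with equal induction and equal exponential-phase density. Compare growth rates, because a burdened host may produce less phage without any defense.
2. Dispense equal doses at 0.001 to 0.01 phage per cell. This leaves enough hosts for a modest loss to compound over several cycles. Dose medium-only wells too, since these define the input.
3. Shake for about three hours, with the dose and harvest time for each phage set by a pilot time course. Require at least hundredfold amplification in control wells, and harvest before they plateau so that restrained phage cannot catch up.
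4. Pass the cultures through a filter plate, and have the robot spot all filtrate dilutions on the same permissive, defense-free lawn. A defended lawn would let the gene act twice.
5. Compute R = harvested titer / input titer, followed by log protection = log10(vector R / gene R). Store the mean and uncertainty of at least three independently grown replicates.
6. Enter "no net replication" for R near or below one, and "partial defense" for R above one but consistently under the control. Mark wells as uninformative if their control scarcely amplified. Compare strengths within a phage, since cycle times vary and leftover input caps measurable protection.
7. Keep both heat maps, and reserve "no defense detected" for pairs negative in both. The evidence for larger, steadier effects in liquid covers only one abortive-infection family, so compare the maps for your own genes and do not convert one score into the other.
8. Leave the mechanism field empty. An abortive-infection entry requires showing that cells die with few progeny at roughly five phages per cell.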